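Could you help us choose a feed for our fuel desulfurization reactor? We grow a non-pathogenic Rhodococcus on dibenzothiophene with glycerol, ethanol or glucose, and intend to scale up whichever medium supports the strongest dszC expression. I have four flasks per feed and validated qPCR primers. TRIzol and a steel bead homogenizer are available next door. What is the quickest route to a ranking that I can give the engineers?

A rushed ranking could reflect RNA damage more than feed quality, because steel beads seldom recover intact RNA from Rhodococcus. Plan on enzymatic lysis, which works well despite the waxy wall.

From each flask, collect roughly 10 mg of cells and drain them completely. Give them 60 minutes at 37 °C in 100 µL of detergent-free lysozyme at the full 40 mg/mL. Continue with a silica column kit, starting at its lysis buffer. Leave the TRIzol next door, as it performs badly after this digestion. Rank the feeds using only DNase-treated preparations with sharp ribosomal bands.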